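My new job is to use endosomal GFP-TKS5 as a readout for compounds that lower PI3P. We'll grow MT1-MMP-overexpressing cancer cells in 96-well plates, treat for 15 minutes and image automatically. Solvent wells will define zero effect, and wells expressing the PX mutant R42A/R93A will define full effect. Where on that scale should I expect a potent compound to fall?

One end of my scale uses a mutation to imitate the absence of a single input. That works only if nothing else is broken, and a compact piece of protein often does double duty. I remember that replacing all the aromatics in TDP43's disordered segments makes droplets seem necessary for splicing, because two of those residues have a separate splicing role.

My reference mutant loses MT1-MMP association as well as lipid binding, whereas the compounds are meant to remove only lipid. I'd therefore expect even a good one to fall well short, and we might throw it away.

The substitutions explain why. R93A abolishes association and recruitment while leaving most lipid binding. R42A abolishes detectable lipid binding, keeps the association, and reduces recruitment only slightly. I'll check both singles for lipid binding and MT1-MMP co-immunoprecipitation, then use R42A as the reference. Before screening, I'll run it beside wild type given 6 µM SAR405 for 15 minutes, to see whether the lipid-dependent window is wide enough to use.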